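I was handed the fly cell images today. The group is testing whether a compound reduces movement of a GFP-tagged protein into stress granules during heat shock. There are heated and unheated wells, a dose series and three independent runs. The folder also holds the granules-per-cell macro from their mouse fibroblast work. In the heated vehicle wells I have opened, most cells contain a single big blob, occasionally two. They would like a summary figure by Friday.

With only one blob per cell, the macro has little to count. A blob could lose half its protein and still score one. Heated wells would differ nicely from unheated wells, and I could wrongly call the compound inactive.

I need size and brightness, and I am deciding that before opening the treated wells. First I'll check that the upper size limit keeps the blobs. Then I'll total the granule area in each cell and divide mean granule GFP by mean GFP in the rest of its cytoplasm, which helps with variable expression. Cells lacking granules get zero area and no ratio, so their frequency needs its own panel.

I don't know that these measures have been validated for this protein. I'll compare their separation of the controls and request a milder heat shock to look for intermediate values, plus a time course, since the fibroblast timing may not transfer.

Friday's figure will show area, intensity and counts by dose for each run, with cell numbers to flag toxicity.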